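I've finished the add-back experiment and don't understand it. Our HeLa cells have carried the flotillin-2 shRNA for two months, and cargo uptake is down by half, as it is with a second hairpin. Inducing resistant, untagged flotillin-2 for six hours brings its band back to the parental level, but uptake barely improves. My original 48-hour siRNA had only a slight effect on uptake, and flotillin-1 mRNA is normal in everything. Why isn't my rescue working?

Your cells have probably lost flotillin-1 protein too. The two flotillins stabilise each other, so prolonged flotillin-2 depletion leads to flotillin-1 degradation while its mRNA stays normal. Six hours can restore the flotillin-2 band without allowing enough time to rebuild its partner and assemble working complexes. The 48-hour siRNA may have left enough of both to support uptake.

Blot your existing lysates for flotillin-1, comparing parental, siRNA, stable knockdown and add-back. Then induce for 24, 48, 72 and 96 hours, measuring both proteins and uptake, with an inducer-treated empty vector control. Keep flotillin-2 near parental levels. Uptake recovering alongside flotillin-1 would support this explanation. If flotillin-1 stays low, try co-expressing both.

If flotillin-1 is normal, stain for flotillin-2. A parental-strength band can come from a few very bright cells, in which case sort for even expression or score uptake only in expressing cells. Check that it reaches the plasma membrane and endosomes too, and sequence the construct if it doesn't, since targeting needs an intact, lipid-modified N-terminus.

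Should both proteins return to the right place without restoring uptake, suspect adaptation over the two months. Make fresh knockdowns with the rescue expressed from the start. An off-target effect comes last, given that two hairpins agree.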